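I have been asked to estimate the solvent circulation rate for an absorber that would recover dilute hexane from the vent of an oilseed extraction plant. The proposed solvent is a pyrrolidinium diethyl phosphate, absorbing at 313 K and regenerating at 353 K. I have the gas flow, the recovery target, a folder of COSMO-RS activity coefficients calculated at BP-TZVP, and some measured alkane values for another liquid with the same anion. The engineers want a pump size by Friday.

The minimum solvent flow scales with hexane's equilibrium ratio, K = γ∞ × Psat/P, so any error in the infinite dilution coefficient γ∞ goes straight into my answer. BP-TZVP tends to put alkanes well below their true values in these liquids. Using the folder would probably undersize the pump.

Would upgrading help? BP-TZVPD-FINE is the one I would want for alcohols, ketones or ethers, but for hexane it could inflate the flow about tenfold. My starting point should be the cheapest level, BP-SVP-AM1, which is closest for hydrocarbons though still low.

Not every lab finds that ordering, so I will test all three against the measured alkanes. Each needs its own matching solute and ion files, and I must halve γ∞ for separately entered ions if the software has not. I will keep whichever gives the smallest root mean square of ln(predicted/measured).

Then I will size the pump and see whether it copes with γ∞ doubled. Regeneration needs a separate check against measurements, since the predicted slope of ln γ∞ against 1/T can have the wrong sign.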